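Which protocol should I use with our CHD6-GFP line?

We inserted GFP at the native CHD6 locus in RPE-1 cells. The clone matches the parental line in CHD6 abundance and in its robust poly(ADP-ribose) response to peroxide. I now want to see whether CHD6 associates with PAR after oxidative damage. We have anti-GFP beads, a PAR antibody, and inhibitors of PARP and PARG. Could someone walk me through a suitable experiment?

**Accepted answer:** Immunoprecipitate the fusion from peroxide-treated cells and blot the eluate for PAR. This standard approach fails when cells carry surplus CHD6, as they do after expression from a strong promoter, because they then make very little polymer even with PARG blocked. Such cells call for capture on biotin-PAR beads. Your clone has parental CHD6 levels and an intact PAR response, so it will provide its own ligand.

1. Plate the tagged clone and the parental line. The parental cells will show what sticks to the resin. If you have cells expressing GFP alone, include them to control for the tag.
2. Give each line 5 µM PARG inhibitor for one hour, with or without 1 mM peroxide. Keep PARP inhibitor out of these dishes, since you need synthesis to proceed.
3. Rinse with cold PBS and lyse on ice in 50 mM Tris pH 7.5, 150 mM NaCl, 0.2 mM EDTA, 1% NP-40 and 1 mM DTT. Include protease, PARP and PARG inhibitors now to preserve the state at harvest.
4. Sonicate briefly, spin out the debris, equalize the protein concentrations and save some of each extract as input.
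5. Turn the remainder with anti-GFP beads for about two hours at 4°C.
6. Wash three to five times with cold lysis buffer, then release the bound material in hot SDS sample buffer.
7. Run inputs next to eluates. Probe for PAR, and probe for GFP to confirm that you recovered CHD6.

Look for a PAR smear that increases with peroxide and is enriched in the tagged clone's eluate over the controls. That supports association, though you would need purified protein to establish direct binding.

For evidence in living cells, follow the fusion after laser micro-irradiation. If PAR recruits it, inhibiting PARP should abolish the stripe and inhibiting PARG should prolong it.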